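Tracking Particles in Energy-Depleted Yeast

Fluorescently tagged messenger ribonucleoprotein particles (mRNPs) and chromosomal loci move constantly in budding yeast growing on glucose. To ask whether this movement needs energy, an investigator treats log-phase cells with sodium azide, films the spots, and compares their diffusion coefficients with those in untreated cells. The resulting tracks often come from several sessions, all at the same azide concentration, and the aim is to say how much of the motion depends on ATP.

Begin by finding out how the azide reached the cells, because equal doses need not act equally. Added straight to a growing culture, 0.02% azide can remove about two thirds of mRNP mobility. Given in glucose medium after a sugar-free wash, it removes only about a third. Direct addition acidifies the cytosol more, which may explain the gap, although the evidence is correlative and covers few particles.

Fix one protocol, or run both side by side. To approximate starvation's ATP drop, wash five times in sugar-free medium, resuspend in 2% glucose medium with 0.02% azide, and wait 30 minutes. Include untreated, starved and washed-then-refed controls at the same medium pH. Measure ATP by luciferase, cytosolic pH by calibrated pHluorin, and cell volume.

Image every 0.5 seconds for a minute. Take K as the slope of the ensemble mean square displacement over ten lags, and report 1 − K(treated)/K(untreated). Finally, match the acidification with potassium sorbate and the shrinkage with NaCl. If either reproduces the slowing, ATP loss is not needed to explain it.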